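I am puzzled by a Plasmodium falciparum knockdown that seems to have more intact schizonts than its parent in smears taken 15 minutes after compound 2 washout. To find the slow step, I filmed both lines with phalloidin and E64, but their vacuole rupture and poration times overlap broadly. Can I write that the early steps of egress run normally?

Not yet, because E64 can itself make those steps take about twice as long, possibly obscuring a real difference. Refilm both lines without it after matched compound 2 holds. Time from washout, and set the recording length from an E64-free pilot of about half an hour. Use fast frames, treating host rupture as the upper bound for any missed poration. Keep E64 as a separate arm. Masking is only weakly supported and labs disagree about the delay, so test across independent repeats whether E64 changes the gap between your lines.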